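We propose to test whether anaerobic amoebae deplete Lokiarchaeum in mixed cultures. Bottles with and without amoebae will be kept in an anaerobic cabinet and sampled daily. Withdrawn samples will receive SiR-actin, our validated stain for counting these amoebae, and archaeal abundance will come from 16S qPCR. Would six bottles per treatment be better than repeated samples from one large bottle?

Daily sampling might raise fears of oxygen entry, but the cabinet takes care of that. I paused instead over one stain meeting two distantly related actins. A probe can recognise one version of a protein and overlook another, and SiR-actin barely labels Lokiarchaeum ossiferum, probably owing to weak binding. Anyone counting those archaea by its fluorescence would find too few.

Here, however, their numbers come from DNA. They may well stay dark on the slide without changing either measurement, so keep the stain as proposed.

Use the six independent bottles per treatment, since repeated samples from one vessel don't replicate the treatment. Inoculate them from a common culture, and compare changes in archaeal abundance with the bottle as the unit of analysis.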